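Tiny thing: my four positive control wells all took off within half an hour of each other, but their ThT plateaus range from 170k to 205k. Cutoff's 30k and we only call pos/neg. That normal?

Yes, that's normal. Your plateaus are within about 10% of their midpoint, which is good agreement for ThT, and the lowest is more than five times your cutoff. Four wells taking off within half an hour of each other is the better sign that the control is working.

Plateau height varies because fibrils clump, settle and bind dye a little differently in each well, and the reader only sees part of the well. It isn't a reliable measure of how much seed went in, and it makes no difference to a positive or negative call.

As long as your negatives stayed below the cutoff, accept the plate and carry on. If you keep a control log, record time to threshold, since a drift there over several runs is a more useful warning of ageing control or a changed substrate batch.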